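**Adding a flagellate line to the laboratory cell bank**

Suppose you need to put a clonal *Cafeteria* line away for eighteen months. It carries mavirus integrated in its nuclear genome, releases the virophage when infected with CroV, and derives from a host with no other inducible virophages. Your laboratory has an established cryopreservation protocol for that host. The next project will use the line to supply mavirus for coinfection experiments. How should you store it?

Most people would reach first for the laboratory's normal cell-freezing protocol, and that is the correct choice.

Mavirus is lost in the freezer when the stock consists of free particles, as in a filtered lysate. These have no infectivity after thawing. Your line holds the virophage as DNA within a host chromosome, so reviving the cells brings back the virophage genome too. Nothing depends on a free particle surviving. Nor are you relying on a wild host, whose output of virophages shifts from one induction to another.

1. Grow a healthy culture without CroV, and confirm the line by qPCR for the virophage polymerase B gene.
2. Freeze a batch of vials with the cryoprotectant, cooling rate and storage temperature in your established protocol. Set some aside for testing, and keep the culture growing meanwhile.
3. Thaw replicate vials and let the cells resume growth.
4. Infect them with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Infect the unmodified parent host in parallel as a negative control.
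5. When at least 90% of cells have died, pass the lysate twice through 0.22 µm filters to remove CroV.
6. The first yield is usually low, so amplify once in the unmodified host, using virophage at MOI 0.01 or lower and CroV at MOI 0.1. Filter again.
7. Check that the product multiplies with CroV and fails to multiply without it, and confirm its identity by sequencing.
8. Hold working filtrate at 4 °C and use it within two weeks.

A good early recovery may not predict how the vials perform much later, so schedule an occasional repeat, including one shortly before the next project begins.

Bank the line by your usual protocol, and retire the growing culture once the test vials have yielded infectious mavirus.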